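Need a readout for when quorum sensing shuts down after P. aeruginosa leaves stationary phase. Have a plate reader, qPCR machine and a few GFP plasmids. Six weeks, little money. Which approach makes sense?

I'd use RT-qPCR, because most transcripts turn over within minutes and so report shutdown promptly. Ordinary GFP persists for hours, and its decline would mostly measure dilution by growth.

Measure lasB and rhlA as outputs of the Las and Rhl systems, adding pqsA if PQS matters. Normalise to two references, such as rpoD and proC, checking that they hold steady with equal RNA input across this transition.

Wash stationary cells and dilute them 1:100 into warm medium. Sample beforehand and at 10, 20, 40, 60, 120 and 240 minutes, recording OD. Early samples will be thin, so collect around 10 ml straight into ice-cold phenol and ethanol stop solution. Treat the RNA with DNase and include no-RT controls. A parallel flask with about 2 µM 3-oxo-C12-HSL and 10 µM C4-HSL will test whether signal loss drives the decline, though these doses may not saturate.

Spend two weeks on primers and a pilot, then three on biological triplicates at the four or five most informative times, leaving one spare.

If that is still too expensive, check whether any of your plasmids carries a quorum-controlled promoter driving unstable GFP, such as lasB-gfp(ASV). It may narrow the window in the plate reader so that you need fewer RNA preps, but even ASV can have a half-life of several hours in P. aeruginosa. This varies between strains and labs, so first follow the fading of induced cells in buffer without nutrients or signal. If it takes hours, choose your times from the qPCR pilot instead.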